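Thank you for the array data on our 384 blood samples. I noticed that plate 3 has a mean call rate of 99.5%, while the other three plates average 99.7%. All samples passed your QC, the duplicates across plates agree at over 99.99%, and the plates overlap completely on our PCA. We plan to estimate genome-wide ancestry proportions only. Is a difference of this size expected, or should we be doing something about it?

Yes, a difference of this size is expected, and you don't need to do anything about it. Plates commonly differ by a few tenths of a percentage point because of small variations in DNA input, reagents and processing. A mean call rate of 99.5% is comfortably above the usual sample thresholds of 97% to 98%.

You have also already looked at the checks that matter. The duplicate concordance shows that genotypes are being called consistently across plates, and the PCA shows no sign of a plate effect on the main axes of variation. Genome-wide ancestry estimates pool information over so many markers that an extra 0.2% of missing calls will have a negligible effect.

Please go ahead and analyse all four plates together, with no reruns or plate correction. The usual preparation is sufficient: keep autosomal SNPs with a call rate of at least 98% and a minor allele frequency above 1%. If you are using ADMIXTURE or a similar program, also prune for linkage disequilibrium, for example in PLINK with a window of 50 SNPs, a step of 10 and an r² threshold of 0.1.

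If you merge with an external reference panel, match the genome build and strand first, and drop A/T and C/G SNPs, whose strand is ambiguous.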